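Gene disruption is meant to reveal which genes a malaria parasite needs: if no mutant grows, the gene looks essential. But the technique sometimes fails on dispensable genes too. Where nearly all genes tested are dispensable, those failures can outnumber the true requirements.

Crystallographic fragment screens seek bound molecules by flagging crystals that differ from the average. Floppy protein loops also differ between crystals, and can bury real binding under false events. Crystals soaked in solvent alone expose the problem.

Both methods treat an exception as a finding, so both need testing on material with nothing to find.

**Exercise**

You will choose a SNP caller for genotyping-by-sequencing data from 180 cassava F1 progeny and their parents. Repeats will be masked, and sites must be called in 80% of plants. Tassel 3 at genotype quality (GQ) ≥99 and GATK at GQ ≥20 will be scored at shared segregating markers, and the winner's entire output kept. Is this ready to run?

**Solution**

The test omits the ordinary cases, where even infrequent errors can create many apparent exceptions. Monomorphic sites correspond to dispensable genes or empty crystals, and a few false heterozygotes turn one into a SNP. You could therefore pick the caller with far more false sites. Unlike solvent-only crystals, your blanks need no preparation, because the family's genotype frequencies identify them.

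Tassel 3 can match GATK at shared markers yet yield about thirty times more spurious SNPs at these cutoffs, although that ratio may not generalise. Classify all sites by observed heterozygosity (Ho) and minor allele frequency (MAF), and count errors separately:

- For Ho <0.2, count all minor-allele calls.
- For Ho 0.2–0.8 and MAF ≤0.37, count minor-allele homozygotes and inconsistent parents.
- For Ho 0.2–0.8 and MAF >0.37, count homozygous parents.
- For Ho >0.8, count homozygous progeny and heterozygous parents.

Repeat across GQ cutoffs, and compare callers at equal numbers of calls in the two middle classes.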